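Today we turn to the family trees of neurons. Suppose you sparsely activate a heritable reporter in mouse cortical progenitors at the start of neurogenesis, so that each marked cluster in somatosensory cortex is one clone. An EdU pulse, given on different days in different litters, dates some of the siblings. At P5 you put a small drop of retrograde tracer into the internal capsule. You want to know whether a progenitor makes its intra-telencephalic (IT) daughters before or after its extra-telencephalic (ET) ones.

The customary move is to call the traced siblings ET and all the others IT, but that mistakes a gap in the tracing for a cell identity. Your drop mostly reaches neurons born at E13.5. Their older siblings, born at E12.5, stay dark, so the family seems to begin with IT daughters. You can end up reading its history backward, because those older cells are not labeled from the corpus callosum either. They may be a TLE4-positive layer 6 population.

So ask for positive evidence. Young IT neurons broadly grow callosal axons, even many that will later withdraw them. At P5, ahead of that pruning, saturate the tract itself with fluorescent cholera toxin B. At P10, reconstruct clones in the opposite hemisphere, using only brains in which most upper-layer neurons are labeled. Score traced siblings as IT and untraced deep excitatory siblings as presumptive ET, then compare their birth dates. Where you have traced both routes, list doubly negative cells separately, since we cannot yet be sure that every deep IT neuron fills.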